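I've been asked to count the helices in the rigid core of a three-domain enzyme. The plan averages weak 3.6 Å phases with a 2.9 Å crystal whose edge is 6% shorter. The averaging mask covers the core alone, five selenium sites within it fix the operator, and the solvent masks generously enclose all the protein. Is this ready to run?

That much contraction makes me pause, since jointed molecules may rearrange, and averaging mismatched parts smears them. This probably defeats some whole-molecule runs. With only a crude overall mask, I'd use the nearest cell first, then place each domain's density in the shrunken crystal by molecular replacement.

My outer domains may indeed swing. But they're never averaged, and I'm not asking about them. Wherever they go, the core matches itself, and its own sites tell me how to superimpose it.

So it's ready. I'll run it with the 2.9 Å partner as written, refine the core's operator, and count helices in the resulting map.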